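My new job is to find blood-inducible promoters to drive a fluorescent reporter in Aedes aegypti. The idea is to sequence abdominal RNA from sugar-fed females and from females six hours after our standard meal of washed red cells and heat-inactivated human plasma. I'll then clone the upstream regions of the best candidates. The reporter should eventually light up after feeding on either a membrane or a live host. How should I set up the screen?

Above all, I must add a meal with unheated plasma from the same batch. In Aedes albopictus, heating the plasma changes hundreds of genes at this time point, perhaps through complement destruction, and most of them are higher with the unheated meal. I don't know that aegypti does the same. If it does, I could discard good promoters, or choose one that works mainly on our heated diet.

I'll divide the plasma and give half 30 minutes at 56°C. Each meal gets 500 μL of plasma plus 500 μL of the same washed cells. One cohort will be split across sugar and the two meals, with about four pools of five abdomens from each at six hours.

In albopictus most genes induced by the unheated meal move the same way with the heated one, but each meal has responses not detected with the other. So I'll keep both, compare them directly, and confirm my shortlist by RT-qPCR. I'll clone from genes that are quiet on sugar and strongly induced by both meals.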